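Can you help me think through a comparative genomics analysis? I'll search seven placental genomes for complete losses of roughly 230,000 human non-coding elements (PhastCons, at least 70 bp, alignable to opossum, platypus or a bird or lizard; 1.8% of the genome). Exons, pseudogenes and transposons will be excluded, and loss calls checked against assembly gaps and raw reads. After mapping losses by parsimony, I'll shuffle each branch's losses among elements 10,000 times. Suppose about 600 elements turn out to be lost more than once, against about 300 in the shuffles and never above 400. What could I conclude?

Slowly evolving neutral DNA could inflate repeated losses if it passed the conservation filter. However, neutral divergence from human to these outgroups is roughly 0.7 to over one substitution per site. Even at half that rate, a 70 bp segment would accumulate some 25 or more substitutions, plus indels. Few such segments would score as conserved, and 1.8% of the genome is a strict selection against the roughly 5% or more under constraint. Neutral contamination is unlikely to explain 300 extra elements.

The shuffle also treats all eligible elements as equally easy to lose. When losses are rare, double losses scale with the mean squared loss probability, so a standard deviation in that probability about equal to its mean would double the count. Differences in length, constraint and local deletion rate could plausibly supply that much variation.

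The result would therefore show a real, roughly twofold excess of independent losses over uniform expectation, with an empirical P of about 0.0001 or less. Some conserved elements are more prone to loss than others. It would not establish adaptive convergence or identify which cases exceed chance, since about half are expected anyway. Shuffling within length and constraint classes, among elements present on each branch, would help explain the excess.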